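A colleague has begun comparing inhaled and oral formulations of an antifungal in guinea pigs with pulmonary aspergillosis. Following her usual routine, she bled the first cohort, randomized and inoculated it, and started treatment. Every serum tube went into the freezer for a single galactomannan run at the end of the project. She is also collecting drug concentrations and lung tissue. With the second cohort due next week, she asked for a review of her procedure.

She drew the right first sample, but she is reading it too late. In rabbits, the galactomannan index can be persistently high without infection. Whether her guinea pigs do the same is uncertain, and assaying the stored baselines this week is a cheap way to check. An affected animal would make its formulation look ineffective. Subtraction is a poor remedy because high background conceals change, and by the project's end nobody can be replaced.

For the first cohort, she should set a cutoff before looking at treatment codes, starting from 0.5 and checking its suitability in uninfected guinea pigs. Animals positive at baseline lose their galactomannan data but keep their drug concentrations. Survival, culture, and histology remain usable. Exclusions should be reported by arm.

For the second cohort, results must come before commitment:

1. Estimate the failing fraction p from the stored baselines, and obtain N/(1 − p) animals, plus a margin, to fill N places. If all baselines are low, few spares are warranted.
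2. Bleed and assay during acclimatization, ahead of any surgery. Retest positives on new samples and replace those that persist.
3. Assay again within a day before inoculation, and hold randomization until the results arrive. If there are positives, test feed, bedding, fluids, and antibiotics.
4. Sample before treatment, every one to two days as blood volume limits allow, and at euthanasia. These sera can be frozen and blinded. New positivity after inoculation never justifies removal.

She can then estimate individual exposure, final index, and area under the index curve from a linked pharmacokinetic-pharmacodynamic model. If exposures span a sufficient range, each response is fitted to E = E0 − Emax × X^H/(X50^H + X^H), where E0 is the untreated response, Emax the greatest reduction, X exposure, X50 the half-maximal exposure, and H the slope. Controls should rise from low values, and unchanging high profiles need checking against baselines and lungs. A refit including the excluded animals will show how much they matter.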